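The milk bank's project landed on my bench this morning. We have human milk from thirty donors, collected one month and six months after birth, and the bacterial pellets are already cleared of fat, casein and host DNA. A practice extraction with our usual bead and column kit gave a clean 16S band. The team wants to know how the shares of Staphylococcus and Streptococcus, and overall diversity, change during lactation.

A rushed answer could understate both of those genera, along with Shannon diversity. Their walls probably survive even hard beating, while other bacteria supply enough DNA to make my band look fine.

I will therefore give the pellets lysozyme plus mutanolysin for 30 minutes at 37 °C, followed by proteinase K for 30 minutes at 55 °C. After 10 minutes at 70 °C, they will still get the beads and column, since losing those can cost most of the amplicon from sparse samples.

I cannot assume that maximum force is best. I will digest a whole-cell mock containing both genera, Gram-negatives and Corynebacterium, then try 10 seconds at 4 m/s against six 30-second runs at 6.5 m/s. The profile nearer the known mixture decides my setting.

This reasoning comes from cow milk, and even there labs report mixed results. Before using the donors' pellets, I will extract replicates of pooled human milk with and without digestion. The enzymes stay unless genus shares, generalized UniFrac distances and effective Shannon diversity show nothing beyond replicate scatter.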